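A response that flares and subsides leaves little for a late observer to find. When people look at a motion illusion, their pupils can constrict and start recovering within about a second. Exclude that second as a mere light reflex, and the distinctive dip disappears, leaving what looks like ordinary widening.

Immunologists face this when they stain monkey blood cells for interferon. They must first trap the protein inside the cells, and anything already secreted goes uncounted. Set the trap late, and a species that responds briefly seems hardly to respond at all. Both measurements exclude the period that matters.

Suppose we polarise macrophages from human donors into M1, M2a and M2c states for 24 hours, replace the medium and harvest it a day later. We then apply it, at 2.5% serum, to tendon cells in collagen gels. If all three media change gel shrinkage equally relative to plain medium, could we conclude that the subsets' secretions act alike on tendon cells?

The discarded first day corresponds to the deleted second and the hours before the trap, so the conclusion could cover only later secretions. In the THP-1 macrophage line, M1 cells release TNF-α, IL-1β and IL-18 early, and replacing the medium removes this burst and can abolish differences between subsets. Donor cells may keep another schedule, but a false tie is plausible. There is also a complication: moving the window forward brings in the polarising agents, which can change shrinkage themselves.

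To settle it, measure cytokines in both days' media from at least three independent preparations, including IL-6 in the panel. If the distinguishing factors persist, late medium may suffice. If they fade, reconstruct each subset's first-day output from purified proteins without the agents. Adding the agents back should reproduce the effect of real first-day medium. If it does, compare the agent-free reconstructions, and limit the conclusion to the factors they contain.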